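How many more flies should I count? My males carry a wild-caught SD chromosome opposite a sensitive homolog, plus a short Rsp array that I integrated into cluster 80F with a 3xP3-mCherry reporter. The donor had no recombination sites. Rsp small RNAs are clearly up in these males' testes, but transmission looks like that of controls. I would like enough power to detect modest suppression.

Small RNA counts measure abundance, and an inactive molecule gives the same read as an active one. With a strong promoter sitting in 80F, your extra RNAs might be made or routed in a way that leaves them useless. Larger broods cannot rule this out. The idea has little direct evidence behind it, so let a reporter-free allele decide.

Since Cre is unavailable to you, cut out mCherry and its promoter with CRISPR, or rebuild with flanking loxP sites and excise. Check the deletion and the array by PCR. Then compare unmodified, mCherry and deleted versions on the same background, using ten males each as a minimum, and repeat the testis sequencing. Adjust for survival with D/(D + wN), taking D and N as driver and non-driver counts and w as D/N from heterozygous females.

Also check that your wild SD depletes Rsp RNAs relative to a copy-matched non-driver, since otherwise adding them may achieve nothing.

Finally, look for agreement when the endogenous array makes more RNA. Removing Kipferl supplies supporting evidence only if replicate libraries confirm increased Rsp small RNAs in your test genotype's testes.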